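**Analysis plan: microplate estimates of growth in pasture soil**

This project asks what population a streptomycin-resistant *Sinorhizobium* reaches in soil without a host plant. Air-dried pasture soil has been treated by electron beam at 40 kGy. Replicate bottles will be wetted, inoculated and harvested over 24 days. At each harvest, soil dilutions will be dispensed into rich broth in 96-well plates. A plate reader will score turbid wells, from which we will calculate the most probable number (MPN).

The usual analysis credits every turbid well to the inoculant, but a plate reader cannot tell what made the broth cloudy. Some organisms in dry soil can withstand high radiation doses and then multiply on dead biomass after wetting. They would raise the MPN even if the inoculant never divided. How common this is remains uncertain, so the design will test for it.

The main safeguard is a set of uninoculated bottles matched for moisture, temperature and handling. Harvest three on every date, including the last, run them through the same dilutions and report the lowest detectable MPN. Wells containing broth alone cannot replace them, because those wells say nothing about the soil.

Before the main run, wet and incubate samples of each soil batch and culture them at intervals. Keep the cultures for a week or more, protected from evaporation. If growth appears, autoclave the filled bottles within a few days of inoculation and repeat the test. A reasonable first setting is 20 minutes at 123°C for roughly 50 g of moist, irradiated soil in a 500 mL bottle. Apply it to all bottles, as it changes soil chemistry.

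Inoculate with washed cells, determine the day-zero MPN and harvest through to the plateau. Run each dilution series in broth with and without streptomycin. Verify that control soil leaves the streptomycin wells without growth and that the pure strain is recovered equally well in both broths.

Estimate the inoculant fraction f as the selective MPN divided by the total MPN, N, bearing in mind that both estimates are imprecise. Report the population as fN and net doublings as log2(fN/N0), where N0 is the day-zero inoculant MPN. Use dry soil mass throughout.

When controls are negative and identity is confirmed, the total MPN can stand. Otherwise it is only an upper bound on recoverable inoculant, and any survivors may also have depressed the plateau.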